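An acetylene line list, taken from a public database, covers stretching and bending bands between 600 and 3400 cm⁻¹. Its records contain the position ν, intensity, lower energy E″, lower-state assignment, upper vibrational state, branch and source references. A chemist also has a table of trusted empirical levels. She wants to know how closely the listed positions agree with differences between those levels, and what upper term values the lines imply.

The natural first move is to join on all quantum numbers. To see what that assumes, consider how a record arises.

A transition fixes ν = E′(J′) − E″. Its upper J is stored indirectly as J″ − 1, J″ or J″ + 1, through the letter P, Q or R. A wrong letter therefore changes the inferred J′ while ν, intensity and lower state survive.

With E′ ≈ G + BJ′(J′ + 1), a label one too high gives

ν(predicted) − ν ≈ 2B(J′ + 1).

For B ≈ 1.2 cm⁻¹ and J′ = 20, that is about 50 cm⁻¹.

It follows that lines must be identified by the surviving quantities. Match them to the database's parent list by exact lower state, position within 0.005 cm⁻¹ and consistently scaled intensity within a factor of two. Since E″ + ν also survives, settle disagreements by finding the allowed trusted level that reproduces it. Repair branch and e/f parity, then join without a wavenumber window, preserving real discrepancies.

Widespread mislabelling is established for only one isotopologue of another molecule, so measure the rate here.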